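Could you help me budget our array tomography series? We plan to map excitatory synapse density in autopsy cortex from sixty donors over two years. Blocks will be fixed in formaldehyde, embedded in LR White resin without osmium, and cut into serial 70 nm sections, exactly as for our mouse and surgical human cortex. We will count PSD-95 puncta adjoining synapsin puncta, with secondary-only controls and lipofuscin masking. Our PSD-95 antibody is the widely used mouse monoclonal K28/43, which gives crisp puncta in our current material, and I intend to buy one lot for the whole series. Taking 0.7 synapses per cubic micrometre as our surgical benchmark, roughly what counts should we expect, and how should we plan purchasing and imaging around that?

At your surgical density, a sampled volume of 50 by 50 micrometres through thirty sections holds 5,250 cubic micrometres, or about 3,700 synapses. Budgeting from that assumes K28/43 detects synapses as efficiently after death as in promptly fixed tissue, which your current material cannot tell you.

Species and resin are unlikely obstacles, since the antibody works in identically embedded human cortex. Lipofuscin and nonspecific secondary binding are covered by your controls. Those controls address false puncta, however, and would not reveal missing ones.

What changes is the period before fixation. Ischaemia is known to thicken postsynaptic densities as proteins such as CaMKII accumulate there, and postmortem proteolysis can alter scaffolds. Fixing that denser structure could bury an epitope, and antibodies on resin sections have little access beyond the exposed surface. A monoclonal depends on one site, so staining could fade or disappear while the synapses remain. Partial loss would be especially misleading, because differences in agonal state or postmortem delay would resemble differences in donor synapse density.

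In favour of your plan, PSD-95 is generally detectable in autopsy brain, and synaptic structure often survives well. But survival of the protein does not establish access to this epitope in resin. I cannot say the antibody will fail, but the risk is too substantial for a two-year purchase. Counts might approach 3,700 per stack if detection holds, somewhat fewer with age or disease, or only a small fraction of that if it does not.

Buy a small vial now and pilot about six autopsy donors spanning your postmortem delays, with surgical sections on the same coverslips. Co-stain with synapsin and a PSD-95 antibody from another host against a different region. If synapsin and the second antibody persist where K28/43 fades, switch antibodies. If both PSD-95 stains fade, you need another postsynaptic marker or tighter tissue criteria. Release the money for a single lot once a reagent holds up across those donors, and set the number of stacks from the pilot's counts and variability.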